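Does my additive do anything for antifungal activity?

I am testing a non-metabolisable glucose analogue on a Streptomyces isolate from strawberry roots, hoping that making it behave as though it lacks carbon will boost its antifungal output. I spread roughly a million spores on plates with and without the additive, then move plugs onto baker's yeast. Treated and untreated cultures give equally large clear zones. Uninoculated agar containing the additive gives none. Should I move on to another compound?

A million spores per plate is what stands out, especially with such active untreated cultures. Crowding alone can trigger antibiotic production, probably through nutrient exhaustion. You may be comparing simulated starvation with real starvation.

Before changing compounds, repeat the test at about 1,000 spores per plate by spreading 100 µL of 10⁴ viable spores per mL. Use the same agar volume throughout, such as 20 mL per 9 cm dish. Cut plugs from equally covered areas on days two, three and four, and measure dry biomass on parallel cellophane plates in case the additive alters growth. You want reliable growth with small untreated zones. If those zones stay large, go sparser or earlier, then confirm with fresh cultures.

This advice comes from limited work on ATP-draining constructs, and not every lab sees the effect. Test it for your isolate by including 10⁴ and 10⁵ spores.

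Finally, zones respond only logarithmically to concentration and can look alike despite real chemical differences. Run extracts of agar and mycelium on a single LC-MS instrument before giving up.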